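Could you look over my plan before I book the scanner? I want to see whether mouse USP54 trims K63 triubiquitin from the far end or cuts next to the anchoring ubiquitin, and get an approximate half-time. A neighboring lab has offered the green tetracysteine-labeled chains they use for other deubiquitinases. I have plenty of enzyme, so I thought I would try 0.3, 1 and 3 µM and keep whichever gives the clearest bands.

Hold off on that titration. Their label is FlAsH, which hampers USP54, so your half-time would come out too long and the higher doses would only disguise it. Make your own chains with one cysteine in a C-terminal tail on the proximal ubiquitin, and react it with TAMRA–maleimide. The rebuild is worthwhile, as desalting theirs may not help. Choose your dose on unlabeled triubiquitin, then confirm on a Coomassie gel that the TAMRA version keeps pace before changing anything. Unlabeled chains will give you a rough half-time meanwhile, though they cannot identify the bond.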